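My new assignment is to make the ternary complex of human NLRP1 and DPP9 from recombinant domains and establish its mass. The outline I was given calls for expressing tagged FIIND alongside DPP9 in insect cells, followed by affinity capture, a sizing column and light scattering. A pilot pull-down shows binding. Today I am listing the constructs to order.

The outline is one construct short. Assembly takes an intact FIIND plus a spare UPA, and autocleavage will scarcely provide one because ZU5 and UPA remain locked together. The pilot could reflect just the loose FIIND–DPP9 pair, which falls apart on dilution.

I'll therefore coexpress SUMO–UPA, with no linker before residue 1213, so SUMO removal leaves the correct N-terminus. Findings elsewhere are inconsistent, so I'll test with and without it. On SEC–MALS, omission should leave DPP9 dimer near 200 kDa, while inclusion should add a leading peak around 250–265 kDa.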